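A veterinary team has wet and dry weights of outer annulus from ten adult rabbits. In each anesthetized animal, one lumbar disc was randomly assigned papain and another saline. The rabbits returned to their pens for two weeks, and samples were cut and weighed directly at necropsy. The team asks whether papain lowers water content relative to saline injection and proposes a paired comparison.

A hydration gap between two groups can come from either one losing water or the other gaining it.

**Question 1. When does this mislead disc researchers?**

It can mislead when isolated discs swell freely in culture medium. Control outer annulus may rise above its fresh water content, making papain-treated tissue seem dehydrated although it is near native levels. Day 0 discs from the same animals then show which group changed. Findings differ among labs, so check with a fresh-versus-vehicle pilot if you culture discs.

**Question 2. Could that explain a gap in these rabbits?**

It could not, because the discs remained in living animals, surrounded by ligament and muscle, and were weighed directly at necropsy. The controls never sat in medium. Saline-injected discs are the appropriate reference, and this question needs no extra day 0 group.

**Question 3. How should the team proceed?**

They should use the proposed paired analysis. They calculate water (%) = 100 × (wet − dry)/wet, subtract saline from papain within each rabbit, and report the mean with its confidence interval. An interval wholly below zero supports lower hydration caused by papain.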